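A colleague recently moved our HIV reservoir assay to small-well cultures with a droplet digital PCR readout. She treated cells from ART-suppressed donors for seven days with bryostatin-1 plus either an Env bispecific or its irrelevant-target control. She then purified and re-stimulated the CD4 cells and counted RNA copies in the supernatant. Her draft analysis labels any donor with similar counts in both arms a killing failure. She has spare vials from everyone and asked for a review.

That label goes too far. A PKC agonist alone can lower re-stimulated RNA in some donors, potentially hiding killing, and digital counting cannot restore the lost response. She should repeat the assay with vehicle and bryostatin-only arms alongside the original pair for every donor. A preset rule should flag bryostatin-to-vehicle ratios that fall below one by more than replicate variation. In flagged donors, similar active and control counts are inconclusive. She should report everyone, together and grouped by flag. Evidence for this masking is limited, so bryostatin needs its own check.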